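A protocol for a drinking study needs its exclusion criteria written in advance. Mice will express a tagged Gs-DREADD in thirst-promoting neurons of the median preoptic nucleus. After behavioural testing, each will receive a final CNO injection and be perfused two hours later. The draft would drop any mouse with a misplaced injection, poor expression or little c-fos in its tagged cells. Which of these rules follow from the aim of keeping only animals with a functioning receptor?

A stained nucleus requires both receptor signalling and a marker that responds to it. A blank nucleus therefore implies failure only if the marker is dependable. In AgRP neurons, a Gs-DREADD drives feeding and raises phosphorylated CREB (pCREB) without detectably raising c-fos at two hours. Thirst neurons might do the same, in which case the draft would discard responders.

It follows that any activation criterion needs a pilot of both markers, pCREB foremost, in about three CNO and three saline mice. Keep the placement and expression rules, scored blind, and delete the c-fos rule.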